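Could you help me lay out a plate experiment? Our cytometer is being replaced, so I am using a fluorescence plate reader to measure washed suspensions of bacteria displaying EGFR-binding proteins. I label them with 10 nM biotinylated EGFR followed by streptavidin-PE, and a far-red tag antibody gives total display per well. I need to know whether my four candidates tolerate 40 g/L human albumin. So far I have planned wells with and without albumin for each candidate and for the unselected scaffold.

Make room for one more strain, displaying an unrelated EGFR binder that has no albumin affinity. Your 40 g/L is about 600 µM, enough that albumin may increase PE staining of binders while the unselected scaffold stays blank. With your present layout, that increase could offset partial competition and give you a false pass. You use the same labeling as in cytometry, so changing the reader offers no protection. The evidence is sparse and comes from flow measurements, however, and the added strain will establish the size on your plates.

1. Confirm that the display tag does not bind albumin.

2. Assign columns to 0, 30, 100, 200, 400 and 600 µM albumin, keeping EGFR at 10 nM.

3. Assign rows to the four candidates, the new reference, the scaffold and a binder of an irrelevant antigen. Use the eighth row for a second EGFR reference. Every row gets the full series, in replicate, with identical washes.

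4. Subtract background from both channels and calculate S = PE/display. This also allows for cells lost during washing.

5. Inspect the control rows first. Brightening negatives suggest nonspecific staining. Candidates and references brightening together over blank negatives indicate an assay effect.

6. Calculate R = S/S(zero albumin) along each row, then Q = R(candidate)/R(reference) within each column. Values near one mean tolerance comparable to the reference. Q has not been validated and presumes equal proportional enhancement, so use references with occupancy close to your candidates' and see whether both give the same verdict.

7. Check declining candidates against occupancy = T/[T + Kt(1 + A/Ka)], using free EGFR as T, free albumin as A, and their respective dissociation constants as Kt and Ka. A candidate that binds albumin tightly in place of EGFR should lose its signal outright.

Describe candidates that track the references as keeping their EGFR binding. Any statement about affinity needs kinetic data or EGFR titrations with a separate fitted maximum for each condition.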